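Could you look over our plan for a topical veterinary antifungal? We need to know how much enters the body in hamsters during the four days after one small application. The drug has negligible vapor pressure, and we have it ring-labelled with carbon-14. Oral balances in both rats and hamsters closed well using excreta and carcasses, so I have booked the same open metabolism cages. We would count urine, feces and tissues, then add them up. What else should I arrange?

Change the booking to sealed, flow-through glass chambers and collect the breath. Any label exhaled as CO₂ was absorbed, and your sum would miss it. Low vapor pressure and ring labelling do not prevent that metabolism. Your rats cannot speak for hamsters, and oral hamster results set no ceiling on dermal losses. In mice, the loss can be around a quarter of uptake, though evidence is sparse and you need your own hamster figure.

Use one animal per chamber and shield the site from grooming. Pull the exhaust through two isopropanol bottles followed by two of 1 N NaOH, all iced. Swap them at 4, 8, 12 and 24 hours and daily through day four, sooner if separate counts show carryover into a backup.

Add CO₂ and exhaled volatiles to urine, cage rinse, feces, gut contents, tissues and carcass. List washed site skin separately. Seek 90–110% recovery, with a gap that is small beside the absorbed amount.

Return to open cages only if a four-day dermal hamster pilot at this dose shows negligible exhalation.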